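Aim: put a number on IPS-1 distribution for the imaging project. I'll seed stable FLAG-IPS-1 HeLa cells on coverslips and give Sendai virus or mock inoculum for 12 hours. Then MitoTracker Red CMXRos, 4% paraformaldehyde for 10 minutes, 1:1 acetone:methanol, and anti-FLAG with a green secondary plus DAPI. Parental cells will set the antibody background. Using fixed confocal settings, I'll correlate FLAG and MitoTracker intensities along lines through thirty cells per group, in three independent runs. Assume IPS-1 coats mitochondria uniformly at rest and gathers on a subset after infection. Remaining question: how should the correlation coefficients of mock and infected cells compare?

An IPS-1 molecule is anchored in the outer mitochondrial membrane. Over twelve hours of infection it gathers with others on some mitochondria, leaving the rest depleted. Virus remains in the cells during the brief dye incubation, so the stimulus persists. Paraformaldehyde then crosslinks the protein in place before the solvents remove lipids.

Meanwhile, CMXRos enters mitochondria according to membrane potential and reacts with thiols, allowing it to survive fixation. Infection could depolarise some mitochondria and create a mismatch without any IPS-1 movement. To mimic redistribution, however, many would have to lose most of their dye. Moderate overall dimming barely changes a correlation coefficient, and widespread collapse is unlikely in intact, well-spread cells at this stage. Dye failure would also leave FLAG-positive mitochondria without red signal, whereas redistribution leaves red mitochondria with little FLAG.

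Mock cells should therefore give a high positive correlation, with both signals rising and falling together along each line. Infected cells should give a clearly lower one, because some MitoTracker peaks carry intense FLAG and others very little. It will probably remain positive, since the clustered IPS-1 is still mitochondrial.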